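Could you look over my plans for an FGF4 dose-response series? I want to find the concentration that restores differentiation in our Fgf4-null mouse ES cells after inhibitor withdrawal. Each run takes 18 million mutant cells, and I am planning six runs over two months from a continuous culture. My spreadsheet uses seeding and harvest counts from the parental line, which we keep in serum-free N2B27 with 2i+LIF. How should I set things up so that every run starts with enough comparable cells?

Change the stock medium before you touch the spreadsheet. Over two months without serum, your mutants could fall far behind the parental line, despite MEK being inhibited in both. Your later runs would then be short of cells. Here is what I would do.

1. Establish the mutants on fibronectin with 10% fetal bovine serum added to your 2i+LIF, leaving the inhibitors and LIF unchanged. Do not rely on recombinant FGF4 for maintenance, as its ability to rescue growth under MEK inhibition still needs testing.

2. Move each run's cells into serum-free 2i+LIF at least 24 hours before dosing, and keep that interval constant. Otherwise, serum signals could blur the response to FGF4.

3. Replace the parental figures with the mutant's latest harvested-to-seeded ratio, F. Two passages ahead, plate at least 18 million/F². An F of 3, for example, would call for 2 million, plus extra to continue the stock.

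4. Chart population doublings across all six runs. Support for this regimen is limited to one group's observations, so if growth drops, test sister cultures with and without serum before discarding the clone.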